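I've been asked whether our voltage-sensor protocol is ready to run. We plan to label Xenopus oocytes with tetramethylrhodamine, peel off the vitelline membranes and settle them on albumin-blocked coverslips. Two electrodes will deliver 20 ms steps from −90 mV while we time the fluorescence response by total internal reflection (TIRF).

The surface I'd watch is pressed against an insulator. Any capacitor fed through a thin film of liquid charges slowly, because the film resists current. Here the underside is that capacitor, so it would lag while the electrodes reported a crisp step, and I'd call the sensor slower than it is. Albumin reduces sticking, but adds only a few nanometres, so I can't count on it.

Not ready, then. I need a saline-filled cushion that holds the membrane off the glass, within TIRF's roughly 100 nm reach. Polyethylenimine is known to provide one, despite its positive charge. I'll cover clean glass for 30 minutes with the 750 kDa polymer, at about 8.6 mg/mL in saline, rinse extensively and keep it wet. Then I'll record underside responses with the fast voltage dye di-8-ANEPPS on coated and bare glass, and proceed if charging on the cushion is several times faster than our fastest transition.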